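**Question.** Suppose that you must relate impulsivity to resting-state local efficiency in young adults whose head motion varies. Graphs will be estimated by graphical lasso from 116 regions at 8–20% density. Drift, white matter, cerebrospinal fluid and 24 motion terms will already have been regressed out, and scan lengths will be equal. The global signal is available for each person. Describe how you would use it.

**Model answer.** Scanner drift might seem the first concern, but preprocessing already covers it.

The real choice is whether to handle an unwanted variable inside a sparsity-penalised model or ahead of it. Inside, its coefficients are subject to shrinkage, which could prevent a full adjustment. Ahead, least squares removes its whole linear contribution. This is a plausible account rather than a demonstrated mechanism.

Making the global signal a 117th node would thus risk leaving movement in the efficiency scores, where it could pass for an effect of impulsivity.

Evidence confined to young adults indicates that the added node does not alter motion relationships, that regression beforehand lessens them, and that graphical lasso alone stays sensitive at about 5–25% density, improving only in denser graphs. I would therefore regress every regional series on the global signal, with an intercept, and fit the residuals at matched densities. I would report unregressed results alongside, because removal can distort comparisons, and correlate both with mean displacement. Finally, I would model efficiency on impulsivity, mean displacement and mean connectivity, noting that this can remove real effects if impulsive people move more.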